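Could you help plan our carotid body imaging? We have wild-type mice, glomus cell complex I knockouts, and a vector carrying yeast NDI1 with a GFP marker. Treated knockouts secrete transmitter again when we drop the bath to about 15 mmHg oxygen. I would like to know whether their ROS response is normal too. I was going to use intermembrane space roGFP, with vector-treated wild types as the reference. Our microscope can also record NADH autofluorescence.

Put the probe in the matrix, the compartment that NDI1 faces. Hypoxia normally lowers matrix ROS in these cells, but with NDI1 it raises it. The likely reason is that reduced ubiquinone accumulates and stalls NDI1, which then leaks electrons. Peroxide escaping outward could give you a normal intermembrane space trace from an abnormal source. With matrix-targeted roGFP in hand, proceed as follows.

1. Take the GFP marker out of your vector, because its fluorescence contaminates the roGFP measurement.

2. Prepare wild type and knockout, each with and without NDI1. Use wild type without NDI1 as the reference. Your proposed control would hide the difference, because NDI1 reverses the matrix response even when complex I is present.

3. Image each cell continuously before, during and after hypoxia. Subtract background at both excitation wavelengths and calculate R = F400/F484. Then find ΔR = R(hypoxia) − R(baseline), reading before oxygen returns. A positive value means oxidation.

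4. Confirm recovery, then add 0.1 mM hydrogen peroxide to show that the probe responds.

5. Compare signs across groups. Expect a fall in both groups lacking NDI1 and a rise in both groups expressing it. This expectation rests on little evidence, so use pilot recordings to check it and to estimate size and variability.

6. Record NADH with 1 µM rotenone to establish which enzyme is working. In wild type, rotenone should raise NADH and prevent any further hypoxic increase. With NDI1, it should do little, and the hypoxic increase should persist. That increase may also be faster than normal.

If only NDI1 cells show a reversible matrix rise, report rescue with altered ROS compartmentalization. Describe production at NDI1 and outward diffusion as inferences. You cannot conclude that ROS restores secretion, because NADH signaling comes back as well.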